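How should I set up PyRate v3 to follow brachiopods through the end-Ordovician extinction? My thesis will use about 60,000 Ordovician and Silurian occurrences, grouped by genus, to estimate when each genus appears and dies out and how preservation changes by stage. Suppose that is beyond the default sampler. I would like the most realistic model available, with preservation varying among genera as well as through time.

Keep the variation through time, but give up the variation among genera. You need the Gibbs sampler, and adding -mG to it produces intermittent jumps on some large brachiopod datasets, even in chains that have run a long while. Without -mG, expect times and preservation rates extremely close to what Metropolis-Hastings would give.

Begin by drawing fossil ages ten times. Check your preservation model with -PPmodeltest, and use -pP 1.5 0 with stage-by-stage Poisson rates. Each replicate needs 10 million iterations, with the first million discarded, and more until effective sample sizes clear 200.

Next, scan the complete traces and compare preservation across replicates in each stage. Big gaps could reflect either the drawn ages or unconverged chains. Restart the two most divergent replicates from new seeds, keeping their ages, and hold off pooling if either contradicts its earlier run.

Explain in the thesis that genera are assumed to preserve equally. To sharpen the extinction pulse, pass mean times from -ginput to LiteRate for 200 million iterations and pool after burn-in. If empty bins defeat LiteRate, present the Gibbs rates.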